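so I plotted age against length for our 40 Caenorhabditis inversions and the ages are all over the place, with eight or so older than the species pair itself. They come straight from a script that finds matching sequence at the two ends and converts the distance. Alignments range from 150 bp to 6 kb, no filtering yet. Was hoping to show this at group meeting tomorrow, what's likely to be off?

My best bet is that many of those matches are repeats that predate the inversion. Your method only dates the event if the two copies were created by it. Existing transposons or paralogs often cause inversions, and their divergence can be much older.

Check the eight old ones first. Search each match against the genome and a repeat library, then inspect both breakpoints in the species with the ancestral arrangement. Copies at both ends, or hits all over the genome, mean you should leave it undated. Even one copy there isn't proof, since a gene can duplicate in tandem after the split and an inversion later break between the copies. So check the younger ones too. Shared intergenic sequence and truncated genes suggest a usable duplication, made by staggered breaks during inversion. Two complete genes, especially from a tandem family, may be older and give only an approximate maximum.

Next is noise from short alignments. At 2% divergence, 150 bp holds only three differences. Plot age against alignment length, add Poisson intervals, and flag anything under about 500 bp. Inspect the outliers for misalignment too.

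Then check the conversion. Age is corrected distance divided by twice the rate, with gaps excluded, and the species split needs the same rate and generations per year. A mistake here shifts every age, so it could explain the excessive ages but not the scatter.

For tomorrow, plot divergence rather than years, colour points by staggered break, possibly older duplicate, repeat or unchecked, and call it preliminary. Before quoting ages, bracket them by presence in related species. Gene conversion can also make copies look too young.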